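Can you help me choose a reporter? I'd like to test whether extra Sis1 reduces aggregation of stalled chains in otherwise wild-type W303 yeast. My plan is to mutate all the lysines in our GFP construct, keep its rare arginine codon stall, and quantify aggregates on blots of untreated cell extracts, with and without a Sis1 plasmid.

That GFP gains CAT tails but shows no aggregates in plain extracts, leaving Sis1 nothing visible to reduce. Try triple-HA-tagged, lysine-free Protein A ZZ followed by a hammerhead ribozyme and in-frame GFP, with lysine-free junctions and no intervening stop. It gives an aggregate-like smear, on limited evidence from gel migration. Why they differ is unknown, so copy the whole design. Clear lysates gently, for five minutes at 1,000 g, and blot up to the wells. Test Sis1 only after confirming a smear near the wells that disappears in rqc2Δ cells.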